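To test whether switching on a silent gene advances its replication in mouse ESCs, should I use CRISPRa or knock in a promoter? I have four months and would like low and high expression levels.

I'd knock in a doxycycline-inducible promoter. It gives you off, low and high expression in the same clone, whereas CRISPRa may activate a silent gene too weakly for a negative result to mean much.

Use a line already expressing rtTA if possible, ideally a hybrid so the untouched homolog is your internal control. Otherwise, supply rtTA separately by piggyBac. Insert TRE3G at the transcription start site of one allele and omit or excise the selection cassette, since its promoter can advance timing by itself. If it must stay, drive a short, terminated marker from human PGK, which is less likely to do this than mouse PGK. Point it away from your gene and check that timing is unchanged without doxycycline.

Allow about eight weeks for three validated clones, two for titration and the remainder for Repli-seq. Try 0, 10, 30, 100 and 1,000 ng/ml doxycycline, then profile off, low and high after 48 to 72 hours, including treated parental cells. Check intronic RNA at both ends of the gene, because transcription may not reach the end of a long one. Use RNA FISH too, as low doses can give a mixture of on and off cells.

Inducible promoters can respond poorly in silent regions, so build a constitutive CAG or EF1a donor in parallel as your fallback.

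CRISPRa is better if it already works in your lab or you want to test several genes. Screen four to six guides within 400 bp upstream of the start site, using single guides for low expression and pools for high.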